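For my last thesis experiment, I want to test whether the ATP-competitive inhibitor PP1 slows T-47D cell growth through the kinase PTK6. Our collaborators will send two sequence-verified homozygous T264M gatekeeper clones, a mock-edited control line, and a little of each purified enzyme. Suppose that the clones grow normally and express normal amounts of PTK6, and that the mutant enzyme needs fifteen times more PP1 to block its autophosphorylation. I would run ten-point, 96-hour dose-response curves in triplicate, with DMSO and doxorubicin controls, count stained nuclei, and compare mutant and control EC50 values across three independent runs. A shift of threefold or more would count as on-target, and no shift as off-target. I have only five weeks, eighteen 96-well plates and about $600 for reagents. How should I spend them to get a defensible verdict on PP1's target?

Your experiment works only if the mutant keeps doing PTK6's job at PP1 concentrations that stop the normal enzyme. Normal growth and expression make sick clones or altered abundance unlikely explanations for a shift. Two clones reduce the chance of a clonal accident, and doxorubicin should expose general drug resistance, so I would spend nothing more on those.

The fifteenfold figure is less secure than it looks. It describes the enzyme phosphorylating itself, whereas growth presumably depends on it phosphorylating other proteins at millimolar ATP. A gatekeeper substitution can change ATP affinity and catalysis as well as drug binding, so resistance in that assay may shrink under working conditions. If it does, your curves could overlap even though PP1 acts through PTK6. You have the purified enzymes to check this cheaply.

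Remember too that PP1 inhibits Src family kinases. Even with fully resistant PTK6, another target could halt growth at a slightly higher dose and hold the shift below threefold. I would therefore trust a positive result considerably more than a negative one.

Those Src kinases raise a further question. If T264M weakens PTK6, what is keeping the clones growing normally? Should a Src kinase have taken over some of the work, PP1 could stop the mutants through that backup while stopping control cells through PTK6. The curves could overlap despite a resistant enzyme.

So spend the money on a peptide substrate assay and two more compounds, a Src family inhibitor that spares PTK6 and a PTK6 inhibitor that spares Src. In week one, measure substrate phosphorylation per amount of enzyme at millimolar ATP, first without drug, then confirming that the mutant resists both PP1 and the second PTK6 inhibitor. In weeks two to four, run all four drugs in duplicate on five plates per run.

A PP1 shift in both clones, echoed by the second PTK6 inhibitor but not doxorubicin, supports your target. Extra sensitivity to the Src inhibitor, without extra sensitivity to those two comparators, points to compensation. With that pattern or a weakened enzyme, report an absent PP1 shift as inconclusive.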